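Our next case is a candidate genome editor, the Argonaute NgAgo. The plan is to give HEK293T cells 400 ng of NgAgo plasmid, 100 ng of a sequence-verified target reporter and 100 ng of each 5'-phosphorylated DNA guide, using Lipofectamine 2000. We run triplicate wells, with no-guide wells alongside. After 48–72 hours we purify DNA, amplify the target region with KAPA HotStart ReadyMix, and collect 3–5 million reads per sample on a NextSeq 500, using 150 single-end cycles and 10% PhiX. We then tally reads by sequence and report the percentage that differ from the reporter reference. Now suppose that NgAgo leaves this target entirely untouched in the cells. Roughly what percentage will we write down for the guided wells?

The detail to notice is that we count a read as different if any one of its 150 bases fails to match. Small error rates per base then accumulate into a large error rate per read.

Suppose the NextSeq miscalls roughly 0.1–0.5% of bases. At 0.1%, the chance of a perfect read is 0.999 raised to the power 150, or about 86%, so 14% of reads differ. At 0.5%, about 53% differ. PCR adds a little more, probably under 1% of molecules with a proofreading enzyme and several percent or more with a Taq-based mix. PhiX helps the instrument cope with a low-diversity amplicon, but it does not remove ordinary miscalls. Nor does depth help, since millions of reads simply measure the error fraction very precisely.

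We will therefore write down tens of percent, plausibly 15–50% depending on run quality and filtering, even though nothing was edited. The no-guide wells will give about the same figure, and their variants will look the same, mostly single-base substitutions scattered along the read.

To measure editing, we should filter for base quality, count insertions and deletions in a narrow window around the expected cut site, and compare guided with no-guide triplicates. Illumina indel errors are far rarer than substitutions, so that background should be roughly 0.1% or less. For an untouched target, the excess over the no-guide wells will be about zero.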